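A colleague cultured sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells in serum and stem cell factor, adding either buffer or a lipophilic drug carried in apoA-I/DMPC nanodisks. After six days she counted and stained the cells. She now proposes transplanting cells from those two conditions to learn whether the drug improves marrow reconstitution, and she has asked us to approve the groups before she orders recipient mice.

Every well that received the drug also received phospholipid and apoA-I, while the comparison wells received neither. Those particles alone can increase total cells and absolute LSK numbers in this kind of culture. Her two groups could therefore yield different grafts even if the drug did nothing.

She might expect an HDL-like particle to hold growth back. That expectation rests largely on mutant or fat-fed mice and LDL-stimulated cultures, where HDL may be undoing cholesterol-driven proliferation. It does not predict how normal sorted cells respond. A β-catenin blot would not settle the matter either, since empty disks can expand cells without detectably stabilizing that protein.

Before ordering animals, she should do the following.

1. Divide each of several independent sorts among buffer, empty disks and drug-loaded disks.
2. Give both disk groups the same lipid composition, lipid dose, apoA-I dose and feeding schedule. Match the entire preparation, because some particles in the loaded stock may carry no drug. Equalize any residual detergent or solvent.
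3. Run a range of empty-disk doses for all six days. Evidence for this growth effect is limited and its mechanism is unknown, so she needs her own estimate.
4. Record viable totals and multiply each by the LSK fraction of viable cells. Report both numbers, since a steady percentage can conceal expansion.
5. Within each sort, divide empty by buffer for the carrier effect and loaded by empty for the drug's added effect. Use paired comparisons across sorts.

The second ratio tells her whether expansion is a reason to pursue the drug. If it is convincingly near one, any gain over buffer is explained by the disks. If she proceeds, the transplant needs an empty-disk group too. LSK staining establishes only a surface phenotype, and crediting the drug with better reconstitution requires outperforming cells grown with its carrier.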